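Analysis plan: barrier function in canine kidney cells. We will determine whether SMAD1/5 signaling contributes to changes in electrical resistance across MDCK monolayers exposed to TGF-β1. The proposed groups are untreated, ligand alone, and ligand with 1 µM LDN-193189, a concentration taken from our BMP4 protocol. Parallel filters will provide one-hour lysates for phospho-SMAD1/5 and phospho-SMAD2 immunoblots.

The inhibitor dose was borrowed from BMP work, but the stimulus here is TGF-β, whose SMAD1/5 signal it only partly suppresses. A negative result would therefore be ambiguous. We will add groups combining 1 µM LDN-193189 with 0.125–0.25 µM SB-431542 to remove the remainder, which may come directly from TGFBR1. Because this range derives from human and mouse mammary cells, we will titrate it, scoring normalized bands as (inhibited − untreated) / (ligand alone − untreated). The primary resistance comparison will use the lowest dose that brings phospho-SMAD1/5 to baseline while largely preserving phospho-SMAD2.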